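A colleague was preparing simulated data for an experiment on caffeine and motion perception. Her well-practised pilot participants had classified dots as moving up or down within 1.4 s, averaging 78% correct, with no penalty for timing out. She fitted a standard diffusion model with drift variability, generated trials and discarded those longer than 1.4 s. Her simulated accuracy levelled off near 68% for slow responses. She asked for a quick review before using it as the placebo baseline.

Cutting the simulation off at the time limit is the natural first move, but it assumes that people ignore the clock. Once they have learned a window, they can lower their evidence requirement throughout the trial, even when lateness is free. The final choices then rest on almost no net evidence. Her baseline should probably peak early and slide to about 50% at 1.4 s, with hardly any timeouts.

She should first compare the fraction she discarded with the fraction her participants actually missed. Raising drift variability is unlikely to rescue the model, because enough to approach chance leaves too many trials unfinished.

Next, she should fit each person's single-trial accuracy with a two-segment logistic curve and take the group confidence interval at 1.4 s. The slowest bin would read too high because it includes earlier responses. She can then add collapsing bounds, keeping drift variability, and compare the models on omissions and late accuracy as well as BIC.

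Not every lab finds this pattern, so these pilot checks should decide which baseline she uses.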